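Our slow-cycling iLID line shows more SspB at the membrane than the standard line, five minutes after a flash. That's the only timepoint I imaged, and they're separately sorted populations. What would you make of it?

It's what you'd expect from slower recovery, but that image alone doesn't establish it. Standard iLID releases SspB with a half-time of tens of seconds, so it should be near baseline by five minutes, while a slow variant could still be holding on.

The main alternative is that your slow line had more SspB at the membrane before the flash. Separately sorted populations can easily differ in expression, and more membrane iLID captures more SspB even in darkness. The mutation could also weaken dark caging, as changes to LOV2 recovery often do. That varies between fusions, so measure the dark baseline in both lines. A longer lit state also lets room and focusing light build up activated protein.

One short time course should separate these. Keep both lines dark for 30 to 60 minutes, and find cells using only red-channel fluorescence or red-filtered transmitted light. Take three to five baseline frames, give the same saturating blue flash, then image every 5 to 10 seconds for two minutes and every 30 seconds out to 20 or 30 minutes, longer if it hasn't recovered. Aim for about 20 cells per line, and include an unflashed field. Leave any GFP or Venus image of the anchor until the end, because that excitation can activate iLID.

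For each cell, measure the background-subtracted membrane-to-cytoplasm ratio, subtract its baseline, normalise to its peak and fit the decay. A similar baseline with a longer half-time confirms the behaviour you wanted, though the slowing may be smaller than in isolated LOV2. A higher baseline with the same decay points to expression or dark binding, and you may find both a higher baseline and slower decay. If the unflashed field creeps upwards, your imaging light is activating it.

If baselines differ, compare cells with similar anchor and SspB levels. Should the difference disappear, re-sort both lines with matching gates. Should it persist in strict darkness, the mutant is probably leaky. Lower the anchor expression, use a weaker SspB, such as micro (R73Q) in place of nano, or screen other slowing mutations beside standard iLID, dark and lit. Until then, I'd report it as greater membrane localisation at five minutes, consistent with slower release or a higher baseline.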